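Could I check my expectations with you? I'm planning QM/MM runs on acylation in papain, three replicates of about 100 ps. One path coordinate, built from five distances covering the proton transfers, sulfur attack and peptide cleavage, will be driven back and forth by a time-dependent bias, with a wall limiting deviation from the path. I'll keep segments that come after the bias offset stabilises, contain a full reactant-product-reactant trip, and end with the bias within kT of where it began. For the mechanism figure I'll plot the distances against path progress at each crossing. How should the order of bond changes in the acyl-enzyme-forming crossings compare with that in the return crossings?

You should see the same sequence run backwards. Plotted against path progress, the distances from the two directions should roughly overlay, with some thermal scatter.

The reason is microscopic reversibility. At equilibrium, forward and reverse crossings sample the same routes. If acylation proceeds by sulfur attack, then protonation of the leaving nitrogen by histidine, then C–N cleavage, the return will form the C–N bond, hand the proton back and release the sulfur. Any events that are concerted in one direction should be concerted in the other.

The thing I'd ask myself is whether a time-dependent bias could spoil that through hysteresis. It would have to keep changing fast enough to drag the system along, or some slow motion outside your coordinate would have to lag enough to open a different return route. But you discard the initial filling period and keep only complete round trips over which the bias comes back to within kT, about 0.6 kcal/mol. That selects for nearly stationary conditions. The proton transfers, which are the likeliest events to lag if left out, are in your coordinate along with the heavy-atom changes, and the wall keeps both directions in the same channel. Local hydrogen bonds and waters mostly adjust within picoseconds, while much slower protein rearrangements will barely move in 100 ps and so are shared by both directions. I don't see much room there for a systematic change in order.

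So go ahead and pool the crossings from all three replicates on one progress axis, perhaps colouring them by direction. Closely spaced events may swap in individual crossings, as expected for nearly simultaneous changes, but the overall curves should describe one mechanism along your chosen path.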